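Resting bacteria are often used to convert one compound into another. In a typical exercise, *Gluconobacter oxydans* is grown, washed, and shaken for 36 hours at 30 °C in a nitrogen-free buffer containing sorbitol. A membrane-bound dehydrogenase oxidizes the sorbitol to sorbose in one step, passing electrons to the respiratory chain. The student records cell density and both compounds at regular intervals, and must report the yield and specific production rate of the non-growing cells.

Withholding nitrogen is appropriate provided that the reaction being measured does not depend on it. The practice can mislead in *Clostridium thermocellum*, whose fermentation stalls after about a day without urea, possibly because its pyruvate-forming enzymes are activated by ammonium. Long assays of that organism therefore retain urea and limit sulfur.

Here the product comes from a single membrane oxidation that requires neither ammonium nor glycolysis. The ordinary nitrogen-free buffer is suitable.

Keep the suspension well aerated, check its pH, and confirm that cell density stays approximately constant. Include a flask without sorbitol to detect carryover and one without cells to reveal evaporation. Calculate yield as moles of sorbose formed divided by moles of sorbitol consumed. Calculate specific rate as the rise in sorbose concentration divided by both dry biomass concentration and elapsed time. Give a rate for each sampling interval, since conversion slows as sorbitol runs out, and state the shaking conditions, since oxygen supply can limit the rate.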